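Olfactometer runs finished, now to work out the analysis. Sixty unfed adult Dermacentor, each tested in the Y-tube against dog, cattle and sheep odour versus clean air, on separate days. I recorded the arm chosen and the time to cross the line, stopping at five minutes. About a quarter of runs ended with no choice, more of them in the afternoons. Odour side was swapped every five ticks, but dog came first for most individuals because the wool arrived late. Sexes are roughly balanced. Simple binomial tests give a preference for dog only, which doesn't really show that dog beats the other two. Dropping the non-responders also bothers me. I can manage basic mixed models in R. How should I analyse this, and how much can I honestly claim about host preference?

I'll model responding and choosing separately, which keeps the non-responders in. For now I can claim that responders chose dog over clean air, but not that they prefer dog to other hosts, since odours never competed and dog is largely confounded with order.

1. I'll tabulate odour against test order to see how many ticks break the pattern.
2. For all runs, I'll fit `glmer(responded ~ odour + order + time_of_day + sex + (1|tick), family = binomial)`, adding a random day effect if supported.
3. For responders, I'll fit the same model to `chose_odour`, adding odour side. Pairwise contrasts in `emmeans`, reported as odds ratios with adjusted intervals, directly test whether dog beats cattle and sheep. Zero tick variance would be unsurprising with three runs each.
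4. I'll compare fits with and without order, and inspect ticks that didn't get dog first. If those are few, no model can separate odour from order.
5. Crossing time will be secondary, in a Cox model clustered by tick, with non-responders censored at 300 seconds.

If the contrasts survive adjustment, I can report stronger attraction to dog in this assay, with the order caveat. Claiming preference needs fresh ticks choosing dog against each other odour, in randomised order, ideally in the mornings when more respond.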